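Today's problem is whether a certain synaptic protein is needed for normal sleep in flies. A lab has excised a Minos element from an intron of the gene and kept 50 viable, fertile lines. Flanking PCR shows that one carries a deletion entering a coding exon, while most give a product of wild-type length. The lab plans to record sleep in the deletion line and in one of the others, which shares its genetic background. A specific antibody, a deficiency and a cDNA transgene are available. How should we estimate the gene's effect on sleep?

A hasty comparison could tell you that the gene has no effect on sleep, when in fact both groups of flies lack the protein. A Minos element can excise completely and leave the exons intact, yet the resulting line can have no detectable protein. A tiny change far from the primers is invisible on your gel, and healthy flies prove nothing when nulls are viable. We know this from only one characterized allele, so I cannot give you a frequency. You find out by staining before you record any sleep.

First, validate the antibody in a tissue rich in the protein, making sure that the signal vanishes in a known null or in homozygous deficiency embryos.

Second, and this matters most, stain all 50 lines as homozygotes or over the deficiency, beside matched positive and null controls. No line is excused by its band.

Third, measure unsaturated images. Call the structure's mean intensity minus that image's background S. Residual signal is (S_line − S_null)/(S_control − S_null). Variation among control animals sets your cutoff. Reproducibly low lines become candidate mutants, and only normally staining lines can become controls.

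Fourth, cross candidates to the deficiency and, if possible, an independent null. Score staining and sleep against the corresponding heterozygotes. Keep those that fail to complement, and test rescue with the cDNA.

Fifth, sequence the whole locus, introns and all, comparing it with the parental chromosome and a precise excision. The reference genome cannot separate new lesions from strain polymorphisms. If only a small noncoding change appears, examine its conservation across Drosophila species. Conservation suggests a regulatory role but does not prove causation, and a rearrangement could remain undetected.

Now estimate the sleep difference, using a precise excision with normal protein and wild-type behavior as your control. Confirm it with an independent allele, because blank staining cannot distinguish a null from a strong hypomorph.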